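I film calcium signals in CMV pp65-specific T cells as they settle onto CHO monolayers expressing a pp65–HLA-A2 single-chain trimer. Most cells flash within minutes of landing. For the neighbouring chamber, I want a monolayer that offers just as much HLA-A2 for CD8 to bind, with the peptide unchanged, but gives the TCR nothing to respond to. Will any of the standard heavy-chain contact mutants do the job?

They are not interchangeable, and I would start with V152E in the α2 helix, using mature-chain numbering. It can shut down T cells as different as those against hepatitis B E183 and HIV Gag. Those are the only specificities behind the recommendation, so treat pp65 as untested.

People usually reach for K66A, but a contact that is essential with one peptide may be dispensable with another, and a partly working ligand can still set off calcium flashes. K66A can also leave less trimer on the membrane, perhaps because the groove grips the peptide less well. The linker does not guarantee protection, so your chambers could differ in density too.

Before booking the microscope, transiently express the V152E pp65 trimer, with other helix mutants if affordable. Add T cells for three hours and demand that CD107a, IFN-γ and TNF all match untransfected monolayers. Repeat with bright stable clones matched to wild type. To verify CD8 function, check that a nonstimulatory V152E trimer boosts responses to a little coexpressed wild-type agonist.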